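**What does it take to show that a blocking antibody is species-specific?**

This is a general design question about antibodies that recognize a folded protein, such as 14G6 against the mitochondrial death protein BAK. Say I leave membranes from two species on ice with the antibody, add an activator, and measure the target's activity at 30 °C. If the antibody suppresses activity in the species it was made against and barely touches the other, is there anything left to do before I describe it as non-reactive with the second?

A blocking result reflects the conditions under which the antibody was allowed to bind, as well as the species of its target. Your own example shows this. In fibroblast membrane fractions, 14G6 blocks human BAK after pre-incubation on ice, yet it binds and blocks mouse BAK efficiently only with a warm pre-incubation, at 30 °C. A cold test can make it look human-specific even though the positive control works.

For that antibody with mouse BAK, simply pre-incubate at 30 °C. How widely the behavior applies to other species or other shape-recognizing antibodies is unsettled, so for those, make a direct comparison.

1. Prepare two matched sets of membranes with the same antibody dose. For 14G6, a reasonable start is the cold protocol's 0.1 mg/mL.
2. In both sets, include a tube without antibody, one without activator and one without either, along with the species you know is blocked.
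3. Hold one set on ice and the other at assay temperature for equal times, initially 30 minutes.
4. Add the activator and assay both sets together. The order matters, since 14G6 no longer binds human BAK once it has been activated.
5. Calculate inhibition relative to the antibody-free sample that had the same pre-incubation temperature.

Read the warmed tube with no additions first. Heat can activate a target by itself, as 43 °C does with human BAK. If your warm step does so, make it cooler or shorter and repeat.

When neither set is blocked well, try a longer pre-incubation and after that a higher dose. Measure binding directly, for instance as a band shift on a native gel, before using the word "non-reactive".

When both sets are blocked equally well, carry on with ice. When the warm set is clearly better, make warm pre-incubation your procedure and give its temperature wherever you report the species range.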